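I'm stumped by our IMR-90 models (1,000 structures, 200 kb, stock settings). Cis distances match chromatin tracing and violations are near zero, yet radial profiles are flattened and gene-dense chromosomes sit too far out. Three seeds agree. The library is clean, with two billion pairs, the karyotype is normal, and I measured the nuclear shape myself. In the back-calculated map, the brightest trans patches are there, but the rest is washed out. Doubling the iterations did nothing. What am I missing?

You are most likely losing the weak trans contacts at the probability cutoff. Stock schedules often stop near 0.01, and at 200 kb nearly all trans probabilities fall below that. Collectively, those contacts help draw gene-dense chromosomes inward. Violations count only imposed restraints, so neither more iterations nor new seeds would expose the omission.

To check, plot modelled against input trans probability and look for a drop below the cutoff. Then work in this order:

1. Extend the trans schedule through 0.005 to about 0.002, converging at each stage and leaving cis alone. This keeps contacts present in just two of your 1,000 structures. The best cutoff can vary with the map and software, so check whether radial profiles still shift more between the last stages than between seeds.

2. If they do, try 0.001 with 5,000 to 10,000 structures, since that probability amounts to only about one contact in your current population. If that is too expensive, restrain trans contacts at 1 to 2 Mb.

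3. If contacts above the cutoff are also too weak, check that preprocessing preserved the trans-to-cis ratio and that chromatin occupancy suits your measured nuclear volume.

Try the first step on your existing population size, watching whether chromosome 19 moves inward relative to 18. If the trans map recovers but the profiles stay flat, add lamin B1 DamID or ChIP data as envelope restraints, keeping imaging for validation. Hi-C alone can capture lamina association poorly in flat fibroblast nuclei.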